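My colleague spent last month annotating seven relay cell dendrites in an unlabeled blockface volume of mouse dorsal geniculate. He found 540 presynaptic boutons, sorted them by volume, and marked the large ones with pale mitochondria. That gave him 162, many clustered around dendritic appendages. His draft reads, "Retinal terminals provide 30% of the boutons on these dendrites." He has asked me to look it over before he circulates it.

The sentence claims more than the annotation shows. Interneuron dendrites bear F2 terminals that can be just as large, with mitochondria that are not reliably dark. Clusters around appendages often contain triads, where such terminals are especially likely. For now he should write, "Of 540 boutons, 162 were large with pale mitochondria; these are putatively retinal and may include interneuron dendritic terminals."

The most useful revision is to page through each candidate looking for a synapse onto it. Finding one makes it F2, however pale it is. He should include ambiguous boutons and the small pale ones he discarded. Next he should trace the survivors, rejecting those from dendrites with presynaptic sites and accepting those from axons with consistently pale mitochondria.

If R are accepted and U cannot be settled, the putative share is R/540 to (R+U)/540. The draft should also state how many pale boutons were reclassified.

Not every lab finds the same overlap, so he should test his staining by rating verified interneuron terminals with their identities hidden.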